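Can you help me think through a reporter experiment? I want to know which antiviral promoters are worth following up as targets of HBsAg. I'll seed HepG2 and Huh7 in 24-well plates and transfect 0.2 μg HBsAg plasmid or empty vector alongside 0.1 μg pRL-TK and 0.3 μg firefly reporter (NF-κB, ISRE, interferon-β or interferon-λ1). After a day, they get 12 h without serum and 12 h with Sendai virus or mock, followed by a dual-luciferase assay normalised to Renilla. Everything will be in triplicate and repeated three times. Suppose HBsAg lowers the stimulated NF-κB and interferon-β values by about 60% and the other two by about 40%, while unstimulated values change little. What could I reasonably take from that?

A dual-luciferase assay divides promoter-driven firefly activity by Renilla activity from the same well, so differences in transfection, cell number and shared expression capacity largely cancel. HBsAg could still distort the ratio by affecting the TK promoter or one luciferase more than the other. However, that should shift mock and infected wells by a similar proportion. Your unstimulated values barely change, so, provided they are above background, such an effect cannot reasonably explain a 40–60% fall after stimulation. The raw Renilla counts you will already have can confirm this.

You could therefore conclude that HBsAg dampens Sendai-induced activation of all four reporters. NF-κB and interferon-β are the sensible first choices, although the gap between 60% and 40% is better used to set priorities than to claim selectivity. The pattern fits interference with shared upstream signalling, and the ISRE decrease may partly follow from reduced interferon production. Follow up with an HBsAg dose series, endogenous interferon-β and IL-6 mRNA, and p65 and IRF3 activation.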